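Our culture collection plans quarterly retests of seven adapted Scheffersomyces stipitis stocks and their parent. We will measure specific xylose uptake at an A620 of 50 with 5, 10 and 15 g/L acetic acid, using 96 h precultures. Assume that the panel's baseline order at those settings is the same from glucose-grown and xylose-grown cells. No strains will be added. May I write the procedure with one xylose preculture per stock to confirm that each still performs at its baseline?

You may, because one preculture covers what these retests need.

Two are called for when adapted S. stipitis strains are first ranked in dense xylose cultures with acetic acid. The inoculum's growth sugar can then change the winners, leaving about half of the improved strains unnoticed in either list. For your panel, the baseline settles that question. Both sugars give one order at the density, acid levels and harvest age you will use, and the membership is fixed. Repeating the comparison every quarter would double the flasks with little to gain.

Write the procedure so that all eight strains grow on xylose for 96 h, with the same medium, pH and temperature as the baseline. Pitch replicates at the three acid levels, determine xylose consumed per unit of biomass per hour, and average across levels. Express each stock relative to the parent in the same run, and compare that ratio with its xylose-grown baseline.

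Repeat any stock that falls outside normal assay variation from a fresh vial, and pass the rest.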